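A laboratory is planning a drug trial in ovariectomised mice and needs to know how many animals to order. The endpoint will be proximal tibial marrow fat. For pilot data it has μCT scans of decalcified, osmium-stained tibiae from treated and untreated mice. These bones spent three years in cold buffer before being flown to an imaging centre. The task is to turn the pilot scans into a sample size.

Such scans are made by removing the bone's mineral and staining its lipid with osmium, so they record only fat that is still inside. After long storage and shipping, the proximal cortex may have split and released marrow. Thresholding every bone then understates proximal and total fat, distorting both the effect and the variance used for planning. Distal fat is spared, so a well-stained distal end proves nothing.

First inspect all cross-sections blind to group, with the faint cortex visible. Label bones with a split wall and missing or escaping marrow as ruptured. Within each sex and treatment, compare these with intact bones, expecting lower proximal and total values but similar distal ones.

Estimate the proximal standard deviation, s, and treatment difference, d, from intact bones only. For 80% power at a two-sided 5% level, each group needs roughly 16s²/d² mice. A pilot group without intact bones supplies only a lower bound and cannot support this calculation.

Neither storage nor flight is a proven cause, but plan to scan the new bones promptly, before shipping.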